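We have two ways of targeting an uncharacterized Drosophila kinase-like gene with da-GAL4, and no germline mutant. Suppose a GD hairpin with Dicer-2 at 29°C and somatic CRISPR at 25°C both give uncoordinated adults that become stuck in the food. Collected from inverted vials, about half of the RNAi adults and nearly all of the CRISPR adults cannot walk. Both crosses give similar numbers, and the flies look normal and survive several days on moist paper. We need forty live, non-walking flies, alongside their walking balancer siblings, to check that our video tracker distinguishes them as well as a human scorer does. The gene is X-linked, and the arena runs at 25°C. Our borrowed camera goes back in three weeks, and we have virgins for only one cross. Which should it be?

Begin with what the flies are for. You are comparing a tracker with a human scorer, so you need live animals that clearly walk or clearly do not. Why they cannot walk hardly matters. Hairpin off-target effects, unintended Cas9 cuts and the lack of a germline mutant would all matter for a claim about the gene, but none undermines this comparison.

Now do the arithmetic. With about half affected, the RNAi cross must supply roughly eighty adults of the right genotype to give you forty non-walkers. The CRISPR cross needs only a little over forty. Since the crosses yield similar numbers, CRISPR gives you nearly twice the usable flies from your one batch of virgins.

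Could mosaicism spoil that advantage? Somatic editing varies between cells, but you already know that nearly all the adults cannot walk. X-linkage means that males have one copy to disrupt and females two, yet that same observation leaves little room for a troublesome sex difference. Early death would be serious, but both kinds survive several days on moist paper, which is ample for filming.

Then consider the calendar. Development takes about ten days at 25°C and somewhat less at 29°C, so either cross leaves over a week for collection and recording. The small time saving from RNAi buys you little. Those flies would also move to a cooler arena, where knockdown might weaken, although a developmental defect could well persist. The CRISPR flies and their siblings would be reared and filmed at one temperature.

Set up the somatic CRISPR cross at 25°C now. Keep the vials inverted once adults are due, and collect daily onto moist paper so that you do not lose the non-walkers in the food, filming them with their balancer siblings within a day or so. I am confident this is the better route to forty flies before the camera goes back.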